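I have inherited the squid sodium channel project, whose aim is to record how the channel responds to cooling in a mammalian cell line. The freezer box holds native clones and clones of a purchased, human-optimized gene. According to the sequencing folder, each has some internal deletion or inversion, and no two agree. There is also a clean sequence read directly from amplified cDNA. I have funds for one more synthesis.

Bacteria can select against an intact channel gene, and optimizing it for expression does not necessarily remove what they select against. Repeats or hidden promoters might be responsible here, though I cannot tell. Trying another vendor's default settings could waste my last order.

What I need is the same protein written in the most different DNA I can manage. I will take the direct cDNA read as my reference and pick the most distant synonym for every codon. Where choices tie, I will move away from the purchased version too. After clearing new repeats, promoter-like motifs, extreme GC and rare-codon runs, I will rank candidates by matching bases over coding length, favor the lowest, and check its translation. The supplier must make it without reoptimizing.

Meanwhile I can cheaply screen more colonies at 30 °C in a strain for unstable DNA, although that may fail. The precedent is only a pair of frog genes, with no known identity cutoff. I will trust my construct once it survives regrowth, digestion and complete sequencing, then test its currents against mock transfections.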